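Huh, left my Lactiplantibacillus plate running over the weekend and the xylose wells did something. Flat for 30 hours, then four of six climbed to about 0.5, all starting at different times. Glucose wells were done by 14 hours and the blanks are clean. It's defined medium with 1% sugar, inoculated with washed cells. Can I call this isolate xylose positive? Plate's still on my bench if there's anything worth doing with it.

Not yet. Long, staggered lags in only four of six wells look most like xylose-using mutants arising independently, so for now I'd record "delayed, variable growth". Slow induction should be more uniform across wells. Contamination is the other real possibility, since clean blanks don't rule out something rare in the inoculum.

Keep the plate. Today, streak all six xylose wells on MRS, and freeze some of each grown well in 20% glycerol, along with the parent. Check the cells under the microscope and spot some culture on pH paper, since real fermentation should leave the grown wells more acidic than the flat ones. Confirm colony identity by MALDI or 16S.

Then passage purified colonies twice on glucose, wash, and return them to xylose beside the parent. Include no-sugar controls, use filter-sterilised xylose, and run for 72 hours.

If they now grow promptly and match the parent's identity, you have heritable variants of an isolate that is negative but can acquire the trait. Sequencing a couple alongside the parent could show how. If the same scattered lag returns, reversible adaptation is more likely, and I'd confirm xylose consumption by HPLC or a kit before calling it a delayed positive.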